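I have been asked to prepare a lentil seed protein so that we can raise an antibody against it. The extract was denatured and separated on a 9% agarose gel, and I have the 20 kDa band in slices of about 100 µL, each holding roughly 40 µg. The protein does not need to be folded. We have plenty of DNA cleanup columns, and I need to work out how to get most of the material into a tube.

My first thought is to treat these like DNA bands, but that would leave much of my antigen on the silica. Protein seems to bind well enough and then refuse to come off, possibly because oxidation during melting crosslinks it. So the thing I must get right is having a thiol present before any heating. Putting it only in the eluent would be too late.

For each slice I will add 1,000 µL of 7.5 M NaI and 400 µL of 3.75 M NaCl. That makes 1.5 mL at 5 M and 1 M. Iodide gives better binding than guanidine salts, and the chloride helps further. My agarose ends up at 9/15, or 0.6%, safely under the 0.8% above which recovery drops.

Next comes 15 µL of fresh β-mercaptoethanol, about 1%, added in the hood while the tube is still cold. I will also bring the pH just below 5, which gives a modest gain for proteins under about 25 kDa.

Then I will warm the tube only until the slice disappears and spin the liquid through a column in portions. The rinse has to be absolute ethanol, since water or 70% ethanol would carry protein away. I will elute with 0.1% SDS in 20 mM Tris, pH 8. Plain Tris will not release it after that rinse.

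I can hope for roughly three quarters back, but the evidence for the thiol's benefit is limited and the oxidation explanation is an inference. Before committing the batch, I will process a known amount with and without it. Equal proportions of input, desalted flow-through, rinse and eluate will go on SDS-PAGE beside an input dilution series. If protein ran through, I need more salt or a lower pH. If it appears nowhere, it is probably still bound, and I should check my thiol and SDS eluent.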